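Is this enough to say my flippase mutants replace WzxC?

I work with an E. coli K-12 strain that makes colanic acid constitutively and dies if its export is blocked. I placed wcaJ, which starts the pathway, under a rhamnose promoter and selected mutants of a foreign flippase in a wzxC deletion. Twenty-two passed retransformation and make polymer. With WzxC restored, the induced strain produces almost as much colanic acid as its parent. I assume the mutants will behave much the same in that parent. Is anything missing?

You still need to test them with wcaJ under the parent's own control. Your comparison used WzxC, which handles this substrate well. The small difference in its output is not a measure of the additional work a poor flippase would have to do. Mutants can scrape through selection while making a fraction of the usual polymer, and it is quite possible that most of yours will not support the parent.

Add an inducible wzxC copy elsewhere in the parent. While it is induced, exchange the resident wzxC coding region for each mutant, leaving the promoter and ribosome-binding site intact. That keeps construction from enriching suppressors. Next, spot dilution series on plates with and without inducer, including WzxC and unmutated foreign flippase controls. Score colony size and the ratio of uninduced to induced counts. Do all twenty-two, because a handful cannot speak for the others and there is too little evidence to assume a standard success rate.

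For those that grow, delete the extra wzxC and check colanic acid again. Report that result separately from rescue on rhamnose.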